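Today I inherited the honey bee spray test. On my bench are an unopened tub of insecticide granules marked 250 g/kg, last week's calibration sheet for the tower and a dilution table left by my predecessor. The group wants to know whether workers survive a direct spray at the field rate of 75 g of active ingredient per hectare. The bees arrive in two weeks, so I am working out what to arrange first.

Every row of that table assumes the tub really holds 250 g/kg. If it held 200, I would apply 60 g/ha, call it 75 and perhaps wrongly pass the substance. The calibration sheet only tells me about liquid volume. Content can be out by a tenth quite easily, and occasionally by a third, but those figures are too weakly supported to correct anything with. I need my own.

So I will book the chromatography first, with three representative portions, a validated method, a certified standard and a recovery check. Once the replicates agree, I will rewrite the table using grams of product = 1000 × target g/ha × batch litres ÷ (deposit in L/ha × assayed g/kg).

On spraying day I will sample each stirred solution at loading for analysis. I will also weigh sprayed discs before, midway and afterwards, quickly enough to beat evaporation. Measured g/L times measured L/ha is the rate I will report. If that falls short of 75 g/ha, good survival will not answer the group's question.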